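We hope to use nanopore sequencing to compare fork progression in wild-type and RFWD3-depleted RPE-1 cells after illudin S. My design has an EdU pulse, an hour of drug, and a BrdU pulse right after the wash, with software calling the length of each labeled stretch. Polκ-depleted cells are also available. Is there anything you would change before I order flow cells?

Add samples that rest for 3 h without drug before BrdU. In fibers from an SV40-transformed human fibroblast line, the PCNA-K164R defect is faint immediately after illudin S and clear 3 h after washout, so early labeling might hide yours too. Pilot wild-type and Polκ-depleted RPE-1 cells at both times, with drug and vehicle, calling each analog's tracks independently. Keep the wait unless both times separate them clearly and equally, and even then retest normal-looking samples with it. Believe a negative for RFWD3 only once the Polκ control shows drug-dependent shortening.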